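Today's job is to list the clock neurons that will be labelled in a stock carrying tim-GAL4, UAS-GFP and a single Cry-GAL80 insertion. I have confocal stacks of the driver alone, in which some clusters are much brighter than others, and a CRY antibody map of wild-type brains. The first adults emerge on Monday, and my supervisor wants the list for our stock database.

I should image these adults beside siblings lacking GAL80 before entering any list, co-staining for PER and PDF and scoring fibres along with cell bodies. Crossing off every CRY-positive neuron could overstate repression, because strongly driven cells may have more GAL4 than their GAL80 can bind. PDF-positive s-LNvs escape one Cry-GAL80 copy under DvPdf-GAL4, for instance, though tim-GAL4 may behave differently. For now, I will mark moderately driven CRY-positive cells as probably off, CRY-negative cells as probably on, and the brightest CRY-positive clusters as uncertain. The database gets the observed pattern.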